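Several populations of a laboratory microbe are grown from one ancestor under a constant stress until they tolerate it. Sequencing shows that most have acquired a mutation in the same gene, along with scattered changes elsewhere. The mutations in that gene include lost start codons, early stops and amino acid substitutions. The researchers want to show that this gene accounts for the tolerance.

**1. Which strains should be built first?**

Recreate several of the exact mutations, each at the native locus of the ancestor, including a substitution and an apparent null. Leave the surrounding sequence intact, and give the wild-type control any marker you use. A deletion is an optional comparator.

**2. Why is deleting the gene not enough, when the mutations look so destructive?**

An annotation does not show that all function is gone. A deletion can be more sensitive than the ancestor to the very stress that the evolved alleles resist, even while matching them on related stresses and pathway reporters. You could therefore reject the right gene. Deletions often do mimic such alleles, and evidence for reversals is too thin to say how common they are.

**3. What result would settle the matter?**

Spot tenfold dilutions of the ancestor, reconstructions, evolved clones and any deletion on the exact selecting medium and on unstressed medium. An allele is sufficient if its reconstruction matches its evolved clone. Call it equivalent to the deletion only if those two also match under selection.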